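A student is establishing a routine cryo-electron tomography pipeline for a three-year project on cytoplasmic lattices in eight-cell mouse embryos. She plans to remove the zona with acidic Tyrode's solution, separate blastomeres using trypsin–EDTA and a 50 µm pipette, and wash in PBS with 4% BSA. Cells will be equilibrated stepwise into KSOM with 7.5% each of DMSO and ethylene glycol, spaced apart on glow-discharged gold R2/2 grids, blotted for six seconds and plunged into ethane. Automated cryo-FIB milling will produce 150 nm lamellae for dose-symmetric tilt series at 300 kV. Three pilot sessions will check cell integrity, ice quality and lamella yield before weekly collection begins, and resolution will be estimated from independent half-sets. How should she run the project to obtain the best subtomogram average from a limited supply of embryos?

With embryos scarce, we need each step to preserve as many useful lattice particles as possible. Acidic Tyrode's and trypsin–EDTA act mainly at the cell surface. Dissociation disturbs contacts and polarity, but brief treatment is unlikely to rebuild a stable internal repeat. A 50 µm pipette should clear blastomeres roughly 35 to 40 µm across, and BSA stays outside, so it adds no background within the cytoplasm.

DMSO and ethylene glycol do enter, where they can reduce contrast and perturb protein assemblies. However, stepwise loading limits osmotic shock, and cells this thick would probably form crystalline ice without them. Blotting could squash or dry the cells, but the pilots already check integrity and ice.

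Ice checks reveal only too little cryoprotectant, though. Could she have too much, and be losing contrast needed for alignment? That depends on specimen size. Intact 80 µm embryos warrant 7.5% of each, and oocytes, zygotes or clustered cells may not vitrify at a low dose. Her cells are small, separated and spaced apart, so much of hers is probably surplus.

The threshold rests on a small amount of experimental data and cannot be calculated: 2.33% of each vitrifies such blastomeres reliably, while 1.75% falls short.

I would load 1.75% of each for three minutes, then 2.33% for three, and plunge. The pilots should test either side of that final dose, keeping the lowest that reliably vitrifies.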